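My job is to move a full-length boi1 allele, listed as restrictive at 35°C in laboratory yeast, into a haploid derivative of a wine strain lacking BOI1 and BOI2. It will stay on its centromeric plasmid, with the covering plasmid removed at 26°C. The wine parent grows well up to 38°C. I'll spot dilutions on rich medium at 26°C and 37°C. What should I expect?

The obvious concern is that a wine yeast might not tolerate the heat at all, but this parent has a degree to spare.

What I am really assuming is that failure at one level of stress guarantees failure at a higher one. Living cells respond as conditions worsen, and a response can happen to supply what a mutant lacks. If that occurs here, I'll see growth on both plates, and might wrongly decide that the wine background suppresses the allele.

I should be prepared for exactly that growth. In the laboratory background, several full-length boi1 mutants stop at 35°C yet do quite well at 37°C. A heat-driven rise in the membrane lipid PI(4,5)P2 may be helping their weakened PH domain. I can't say whether the wine strain shares this recovery, or at what temperature.

So I'll spot at 26°C, 33°C, 35°C and 37°C on measured shelves, with mutant and wild-type plasmids in both backgrounds, and score at two days. Recovery should show as a gap in growth with healthy spots on either side. I'll work at whichever temperature cleanly stops the mutant alone, expecting 35°C to be the best candidate.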